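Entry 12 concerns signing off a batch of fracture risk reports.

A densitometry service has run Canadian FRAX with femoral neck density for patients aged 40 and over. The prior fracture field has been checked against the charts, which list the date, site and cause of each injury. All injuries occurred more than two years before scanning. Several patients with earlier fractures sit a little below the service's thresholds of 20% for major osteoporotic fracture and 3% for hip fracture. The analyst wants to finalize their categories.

Patients who share a "yes" for prior fracture do not all share the same risk. Major fracture risk is roughly 30% higher than calculated after clinical vertebral or multiple fractures, and hip risk is roughly 70% higher after multiple fractures. Rechecking the inputs cannot fix this, because the field records neither site nor number.

Correct the batch in this order.

1. List each patient's distinct, clinically diagnosed low-trauma fractures, marking vertebral ones. Strike out skull, neck, hand, ankle and foot fractures.
2. Verify that anyone with a remaining fracture was scored with prior fracture set to "yes" and femoral neck density included.
3. Where two or more remain, at any qualifying sites, multiply the major probability by 1.3 and the hip probability by 1.7. Add nothing further for vertebral involvement.
4. Where the only one is a clinical vertebral fracture, multiply the major probability by 1.3 and retain the hip probability.
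5. Leave all other reports alone, including those with an isolated hip fracture.
6. Assign categories from the corrected values and archive the originals for comparison. For example, 19% and 2.5% after one clinical vertebral fracture become 24.7% and 2.5%.

Handle a report separately if a fracture within two years comes to light, since it needs a recency adjustment. Do not assume that these factors transfer to another country's model, to FRAX without density, or to asymptomatic vertebral fractures detected only by imaging.

The supporting evidence is largely from women and has no external validation. The hip factor is loosely estimated, and the correction may be generous for exactly two fractures. Where outcomes are available, estimate each history group's ten-year cumulative incidence with death as a competing risk, then divide by its mean corrected probability. A result close to one indicates a good fit.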